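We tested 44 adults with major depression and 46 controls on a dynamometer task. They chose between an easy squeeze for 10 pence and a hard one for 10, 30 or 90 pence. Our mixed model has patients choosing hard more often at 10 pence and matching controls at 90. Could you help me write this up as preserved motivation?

First find everyone who always chose hard. Such people can be about three times commoner among patients, creating a low-reward excess while hiding the others' high-reward deficit. Your mixed model may not absorb them.

Count them by group, compare the counts with Fisher's exact test, and report the same model with and without them, giving contrasts and intervals at each reward. Exclusion selects on the outcome, so if conclusions differ, present both their prevalence and the remaining participants' results. Don't call them motivated, as the cause is unknown. Labs' findings conflict, so check your own rates.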